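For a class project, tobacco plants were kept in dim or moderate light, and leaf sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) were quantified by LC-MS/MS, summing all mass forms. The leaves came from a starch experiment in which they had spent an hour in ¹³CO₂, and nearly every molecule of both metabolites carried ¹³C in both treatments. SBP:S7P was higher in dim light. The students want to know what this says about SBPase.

Question 1. When does total SBP:S7P give a false picture of the Calvin–Benson cycle?

It does so when much of the SBP signal comes from an idle pool or from another compound that the instrument cannot tell apart. Standards catch neither. The sign, seen in cassava and maize, is SBP that stays unlabelled in ¹³CO₂ while its product, S7P, labels well. Each amount must then be multiplied by the fraction that labels, or the conclusions must hold with SBP left out.

Question 2. Do these tobacco measurements need adjusting?

They do not. Nearly all the SBP and S7P acquired ¹³C at both light levels, so there is no appreciable unlabelled pool to subtract. Both active fractions are close to one, and the students should simply divide total SBP by total S7P.

Question 3. What may the students conclude?

If the difference holds across replicate plants, it suggests that SBPase is more restricted, relative to the other enzymes, in dim light. Showing that it controls flux would require changing its activity and measuring how assimilation responds.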